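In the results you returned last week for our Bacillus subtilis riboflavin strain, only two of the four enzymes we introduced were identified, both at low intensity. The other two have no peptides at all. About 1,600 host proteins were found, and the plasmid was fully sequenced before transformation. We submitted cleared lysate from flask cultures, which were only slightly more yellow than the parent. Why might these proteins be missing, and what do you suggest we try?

Most likely all four enzymes are poorly expressed, with two below detection. Finding 1,600 host proteins suggests the analysis worked, and the faint colour fits low pathway activity. I would check these possibilities in order:

1. Expression may be weak. Check induction and harvest time, and whether the construct retains the rib leader, whose FMN riboswitch represses expression and should be removed. Low transcript by RT-qPCR calls for a stronger promoter, while good transcript points to ribosome binding sites, which Bacillus needs to be strong.
2. The plasmid may have rearranged or been lost after transformation. Run PCR across the insert from the harvested culture and sequence it. If it has changed, screen fresh transformants or integrate at amyE.
3. The proteins may be insoluble and were discarded during clearing. Compare pellet and supernatant, and try 25 to 30 °C if they are in the pellet.
4. The search may have missed them. Send us the exact sequences so we can check the database, their tryptic peptides and any overlap with the host Rib proteins.

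Start with the sequence check and PCR, which take about a day. Then send whole cell pellets of the strain and parent, in triplicate, from exponential and early stationary phase. We can extract with SDS and use targeted acquisition if needed. Measure supernatant riboflavin at 444 nm too, keeping samples dark.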